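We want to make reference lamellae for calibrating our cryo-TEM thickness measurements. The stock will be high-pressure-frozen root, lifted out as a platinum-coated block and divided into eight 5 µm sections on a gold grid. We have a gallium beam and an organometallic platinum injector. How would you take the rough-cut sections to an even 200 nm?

Any smoothing of the front requires the beam to pass through the top first. An unshielded entry surface probably prints its texture onto the wall below, leaving a poor foundation for a protective layer. Slicing gives all eight of your sections naked tops, so even a gentle polish followed by coating can yield ribbed lamellae. You might then mistake real thickness variation for measurement error.

Start by capping the tops with about 20 seconds of platinum. Next polish the leading faces at 30 kV and 1 nA, and only then coat them, for about 60 seconds. Thin with falling currents, finishing at 50 pA with 0.4–0.8° of overtilt. This hasn't helped in every lab, so confirm by cryo-TEM that a trial lamella has an unbroken platinum edge and little streaking before making the set.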